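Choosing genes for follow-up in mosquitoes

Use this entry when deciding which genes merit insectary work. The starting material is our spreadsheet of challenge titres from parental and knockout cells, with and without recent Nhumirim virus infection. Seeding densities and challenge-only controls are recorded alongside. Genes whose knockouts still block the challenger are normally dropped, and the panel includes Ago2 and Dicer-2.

1. Keep RNAi genes listed for now. Their loss can let Nhumirim virus damage cells, imitating an intact block.
2. Follow each line with Nhumirim virus alone until harvest, using microscopy and MTT. Matched seeding and agreeing challenge-only controls both miss delayed damage.
3. Enter 100 × infected signal / mock signal for each line, because baselines differ.
4. Drop a gene only if blocking persists with health comparable to the parent's. Otherwise mark it unresolved, since dying cells could conceal the very requirement we are seeking.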